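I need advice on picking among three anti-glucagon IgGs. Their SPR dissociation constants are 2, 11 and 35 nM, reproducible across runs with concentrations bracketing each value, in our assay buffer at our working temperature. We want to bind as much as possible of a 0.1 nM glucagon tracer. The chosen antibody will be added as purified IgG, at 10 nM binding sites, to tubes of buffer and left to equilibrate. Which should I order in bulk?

Rejecting these SPR values would cost you needless cell work. Soluble affinities can misrank clones destined to serve as membrane receptors on B cells, which calls for measuring binding on those cells. Your antibody will work as IgG in solution, the form you characterized, so the ordinary ranking applies.

Order the 2 nM clone. With antibody in large excess, the fraction of tracer bound is sites/(sites + KD). That gives 10/12, or about 83%, compared with about 48% and 22% for the others. Run your usual binding check on the new lot.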